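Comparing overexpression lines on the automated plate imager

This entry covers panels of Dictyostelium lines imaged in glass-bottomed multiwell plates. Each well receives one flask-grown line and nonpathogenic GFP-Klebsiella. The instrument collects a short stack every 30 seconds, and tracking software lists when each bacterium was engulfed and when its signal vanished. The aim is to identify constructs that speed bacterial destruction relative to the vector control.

Grow every line to a density that slows the vector control before loading the plate. Sparse amoebae clear Klebsiella in 3–5 minutes, so improved lines would bunch together with ordinary ones.

1. Run a control-only plate from cultures at 0.7, 2, 3.5 and 5 × 10⁶/mL. Evidence for density-dependent slowing is narrow, so confirm it in your strain and flasks.
2. Adopt the lowest density giving a 15–20 minute median with normal movement and feeding. Choosing now keeps the panel's results from influencing the conditions.
3. Inoculate each flask at that density divided by 2^(hours of growth / its doubling time), and recount at harvest. Any line sparser than the control could become a false hit.
4. Put controls on every plate, to confirm that the baseline stays slow.
5. Score 100 × control area / test area from Kaplan–Meier curves over 0–75 minutes, censoring unfinished tracks. Values above 100 mean faster destruction. Replicate with fresh cultures, because wells from one flask are not independent.
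6. Check hits for comparable phagocytosis and macropinocytosis, and report the density, because the advantage may not hold in sparse cultures.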